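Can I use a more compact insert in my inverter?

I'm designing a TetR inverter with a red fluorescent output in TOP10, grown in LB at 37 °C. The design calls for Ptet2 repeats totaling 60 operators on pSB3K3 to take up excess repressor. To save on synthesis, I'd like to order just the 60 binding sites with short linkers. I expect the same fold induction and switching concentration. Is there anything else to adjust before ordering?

Yes, adjust the length, because that swap will change your curve. In your setup, 60 bare operators are a stronger decoy than 60 inside Ptet2 repeats. The compact design is the one to use, but strong decoys can make an inverter ten or more times less sensitive, and you shouldn't assume a fixed exchange rate between the designs.

Make versions with 10, 20, 40 and 60 operators. Vary the linkers, keep them at 10–30 bp, avoid sigma factor binding elements and add a terminator downstream. If your TetR expression is leaky, tens of sites can give about three times the fold induction, whereas a few hundred can wipe out switching.

Titrate each next to empty pSB3K3, since the vector has effects of its own. Fit output to αk + kKⁿ/(Kⁿ + Iⁿ), with inducer level I, floor αk, amplitude k, midpoint K and steepness n, ignoring K on near-flat curves. Check for lost repeats by digest after passaging, and for added noise by cytometry. Then keep the smallest array that gives the contrast and switching point you need.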